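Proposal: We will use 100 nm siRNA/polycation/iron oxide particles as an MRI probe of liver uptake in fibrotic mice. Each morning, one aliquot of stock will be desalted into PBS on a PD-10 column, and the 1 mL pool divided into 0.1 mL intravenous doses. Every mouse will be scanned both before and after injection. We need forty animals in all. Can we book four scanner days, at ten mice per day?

Review: Differences in native liver iron would be the usual concern, but each animal's baseline scan takes care of those.

The schedule, though, counts everything leaving a purification as usable product. Where charge alone holds a material together and keeps its particles apart, transfer through a packed bed into another medium can leave some of it in a form unfit for use.

Here, desalting can generate micron-scale aggregates, probably because of the resin and the weak repulsion between particles in PBS. Any that stop in the lungs never reach the liver, so a smaller signal change could be misread as impaired hepatic uptake. Removing them costs material, and ten doses from 1 mL leaves no margin for that or for assays.

Before booking, rehearse one preparation and pass the pool through a sterile 0.22 µm PVDF syringe filter. This can restore a single size population, and you should require a polydispersity index below about 0.3. Budget for roughly 80% recovery, which turns ten nominal doses into about eight before sampling, and four days into at least five. The real number depends on concentration, since dilution and losses together can leave the filtrate about twentyfold weaker than stock. Measure it against standards of the same particles, calculate the volume that supplies enough iron per mouse, confirm that this volume is allowed, and book according to how many such doses the filtrate provides.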